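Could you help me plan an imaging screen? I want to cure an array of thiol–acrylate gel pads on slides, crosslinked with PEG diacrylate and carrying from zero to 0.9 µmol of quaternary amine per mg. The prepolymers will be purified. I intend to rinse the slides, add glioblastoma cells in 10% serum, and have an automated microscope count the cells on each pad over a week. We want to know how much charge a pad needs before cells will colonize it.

A quick screen would tell you that colonization takes a high charge, when that requirement depends on how the gels are handled after curing. With rinsing alone, glioblastoma cells in serum do poorly on neutral and weakly charged gels of this kind, even if the prepolymers were purified. Dialysis followed by ethanol raises the week's live count on neutral gels about tenfold, bringing them level with highly charged gels, which gain nothing. Nobody knows why. This is established for one line on one gel family, so build the comparison into your array.

1. Cast duplicate slides from sterile ingredients, with every formulation on each, including the neutral one. Reserve one set for rinsing only.
2. Dialyze the other set in water for several days, then soak it in 70% ethanol for 1 hour. Do both, because neither is established to work alone, and the minimum times are unknown.
3. Wash every slide three times in PBS and equilibrate it in medium for 1 hour at 37°C.
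4. Seed both sets in one run, with plastic controls.
5. Count live and dead cells on days 3 and 7, and record their shape.
6. Work out the gap between charged and neutral pads separately for each set.

Expect counts at a week to stay below those on plastic. Weakly charged gels gain somewhat less than neutral ones, and their cells spread early but are mostly round by day 7. Highly charged gels carry more dead cells after treatment, so keep the live and dead counts separate.

If the gap persists, report that it survives this treatment, without claiming that the pads are free of residues. If the neutral pads catch up, conclude that your cells can colonize treated pads without charge, and treat every slide before ranking formulations.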